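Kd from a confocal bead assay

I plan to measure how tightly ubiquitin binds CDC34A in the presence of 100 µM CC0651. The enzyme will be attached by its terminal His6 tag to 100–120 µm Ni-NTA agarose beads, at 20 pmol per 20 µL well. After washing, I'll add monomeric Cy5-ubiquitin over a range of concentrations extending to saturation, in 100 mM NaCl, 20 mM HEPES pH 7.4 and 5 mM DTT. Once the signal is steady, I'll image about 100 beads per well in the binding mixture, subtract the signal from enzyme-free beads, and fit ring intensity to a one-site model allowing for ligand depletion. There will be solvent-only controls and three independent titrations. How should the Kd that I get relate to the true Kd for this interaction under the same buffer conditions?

Starting with the enzyme, tethering would shift the affinity if it obscured or distorted the ubiquitin site. A terminal tag on hydrated agarose is unlikely to do much of either. Monomeric ubiquitin cannot gain avidity by bridging enzymes, and local rebinding slows exchange without changing the equilibrium. Some enzyme may be lost in washing or through DTT acting on the nickel, but with at most 1 µM in the well, this mainly lowers the plateau for such a weak interaction.

The ubiquitin then ends up free, specifically bound or stuck to the matrix. Your depletion model and enzyme-free beads account for these pools, and imaging in the mixture avoids losing complex in a wash.

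Finally, bound dye has to become signal. Absorption or self-quenching at high Cy5 concentrations could flatten the curve early and lower the fitted Kd. A large shift would need substantial signal loss, which is unlikely over the short path to the bead edge. A titration at lower enzyme loading would check for crowding of the dye.

Your Kd should therefore approximate the true solution value, roughly within twofold. Report it as the Kd for ubiquitin at 100 µM CC0651, since it depends on compound concentration.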